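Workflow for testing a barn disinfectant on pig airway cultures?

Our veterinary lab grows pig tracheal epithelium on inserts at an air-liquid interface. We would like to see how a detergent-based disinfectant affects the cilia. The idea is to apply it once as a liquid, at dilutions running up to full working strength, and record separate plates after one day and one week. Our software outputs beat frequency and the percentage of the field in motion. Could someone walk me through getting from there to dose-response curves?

Best answer: Build the experiment around measuring survival in the same inserts you record, because working-strength disinfectant might kill them. The tempting shortcut is to trust frequency whenever enough of the field moves. In human bronchial MucilAir treated with surfactants, however, active area or frequency can be high when most of the tissue is dead. That hasn't been established in pig cultures, but your doses are reason enough to include health assays.

1. At each time point, draw medium for lactate dehydrogenase (LDH), which leaks from damaged cells.
2. Record several fields per insert, keeping the insert's identity with every file.
3. Wash, then measure transepithelial resistance.
4. Run resazurin. Percent viability is 100 × (insert signal − blank) / (mean vehicle signal − blank).
5. Fix the insert for histology.
6. Consider the assays as a set. Low resistance alone does not prove death, since a living epithelium can be leaky.
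7. Before any curve fitting, make two plots with one point per insert: frequency against viability, and active area against viability. These tell you what the video numbers mean. Healthy inserts with little motion stay in, as they show the ciliary impairment you are looking for.
8. Watch every recording in which a low-viability insert passes your area threshold. Where attached cilia are beating, describe them as survivors in damaged tissue and capture more fields if you still can. Where the movement is debris, drift or loose cells, reject the readings.

If step 8 turns up no false readings, fit your curves and show viability beside them. If it does, try omitting from both fits the inserts under 50% viability whose damage is confirmed by LDH or histology. That rule is unvalidated and could cost you real beating, so also show fits using 30%, 70% and every insert. Should that leave too few dilutions to fit, report the highest concentration without an effect and the lowest with one.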